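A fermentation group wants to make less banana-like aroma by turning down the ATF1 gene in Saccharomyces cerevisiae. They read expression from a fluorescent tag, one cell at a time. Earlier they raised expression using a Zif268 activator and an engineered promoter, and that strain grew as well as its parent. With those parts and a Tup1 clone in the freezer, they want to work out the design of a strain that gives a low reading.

A fluorescence reading requires a transformant to grow into a culture while the regulator acts everywhere it binds. The design must therefore account for the whole genome.

In random DNA with equally common bases, one position matches a site of length L with probability 1/4^L. A genome of G base pairs offers about 2G positions across both strands, so the expected number of matches is N = 2G/4^L.

For yeast, G is about 12 million. Zif268 reads nine bases, so N is about 90. GC-rich sites will be rarer, while tolerance of mismatches adds many more.

Now consider what happens at those sites. Cells may tolerate stray activation, but silencing just one essential gene can stop division. A healthy activator strain therefore cannot vouch for a repressor. Zif268 fused to Tup1 or the Sin3 C-terminus can yield no pickable colonies, even at moderate expression from a centromeric plasmid.

The strongest lever in the formula is L. For TetR's 19-base operator, N is about 0.0001, and TetR carrying these same domains permits normal colony growth. The procedure follows from that choice.

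1. Join TetR to Tup1 through a linker with an SV40 nuclear localisation signal, and express it from the HAC1 promoter.
2. Place four tet operators in the promoter driving ATF1.
3. Confirm that colonies appear within two or three days in the actual fermentation strain.
4. Divide the background-corrected fluorescence without repressor by that with repressor, using the modified promoter in both, since insertions can alter expression.
5. Check that most cells are dark and that 50 µM tetracycline restores expression throughout.

The off-target explanation is inferred, and the growth evidence is qualitative. Neither rules out longer zinc-finger arrays. To check a zinc finger yourself, plate it beside the TetR version before scheduling fermentations.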